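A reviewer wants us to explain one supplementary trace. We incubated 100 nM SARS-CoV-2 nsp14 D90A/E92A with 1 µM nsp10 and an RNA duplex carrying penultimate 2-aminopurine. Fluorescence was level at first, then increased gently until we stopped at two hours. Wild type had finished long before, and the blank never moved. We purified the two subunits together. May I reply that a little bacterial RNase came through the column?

Your data do not yet justify that reply. Weak catalysis by the mutant could give the same trace, since two nucleotides must come off to free the reporter. Your long incubation would also magnify it. Approximately, conversion is 1 − exp(−3rt/T), where r is the relative rate and T is the time wild type takes to reach 95%. A hypothetical r of 0.02 gives nearly half conversion by 10T.

The most useful experiment requires purifying the subunits separately. Keeping your present concentrations and duration, give the RNA nsp10 only, mutant only, and both. Run the corresponding wild-type reactions and a protein-free blank alongside them.

If either subunit reproduces the rise unaided, contamination is likely. If the rise needs both, intrinsic activity is supported. Wild-type carryover would also need nsp10, so use fresh resin and acknowledge that limit.

Tell the reviewer that this mutant's activity is disputed. It can appear wholly inactive by FRET or gel even at high concentrations, and the disagreement is unexplained. Check your new material by one of those methods, then state what you detected, your conditions and your detection limit.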